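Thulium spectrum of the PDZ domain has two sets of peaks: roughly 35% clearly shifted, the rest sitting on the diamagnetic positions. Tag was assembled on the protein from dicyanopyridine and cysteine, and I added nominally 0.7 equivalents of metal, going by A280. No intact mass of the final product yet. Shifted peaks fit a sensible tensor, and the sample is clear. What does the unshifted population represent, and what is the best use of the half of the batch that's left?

The unshifted peaks are almost certainly protein without thulium, while the sensible tensor suggests the other 35% is properly tagged and loaded. Your 0.7 equivalents would leave 30% unshifted anyway. For the remainder, I'd suspect incomplete assembly first, since the second cysteine addition is slow, especially with dilute cysteine or little salt, and a half-built tag binds poorly. Otherwise, you're short of metal through a concentration error or competition from leftover cysteine, EDTA or phosphate.

Keep the remaining half metal-free until you have an intact mass on a few micrograms. Relative to the dicyanopyridine adduct, +208 Da is complete and +104 Da is half-built. Meanwhile, add thulium to the existing NMR sample in steps of 0.2 equivalents, stopping at any broadening or cloudiness. Growing shifted peaks mean metal was limiting, whereas a plateau near 35% points to incomplete tag.

If assembly is incomplete, treat the reserve for 30 minutes at 25 °C with 0.5 M cysteine, 300 mM NaCl and 10 mM TCEP at pH 7.5, then recheck the mass. Any unmodified protein needs the dicyanopyridine step first. Once the tag is complete, exchange thoroughly into MES or HEPES and titrate to about 0.6 equivalents, since much more can precipitate the protein, saving a portion for an yttrium reference.

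If loading won't improve, your present spectrum is still usable, because slow exchange means the shifts are full size.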